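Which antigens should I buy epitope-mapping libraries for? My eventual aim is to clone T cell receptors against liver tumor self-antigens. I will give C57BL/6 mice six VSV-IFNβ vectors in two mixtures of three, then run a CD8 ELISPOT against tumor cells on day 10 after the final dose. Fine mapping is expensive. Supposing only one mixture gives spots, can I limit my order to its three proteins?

A blank on day 10 would not justify excluding the other three. These responses can take weeks to develop, and sharing the dose among three vectors can leave one below detection at first. Lcn2 is the known example in your system: at a pooled dose it can look negative on day 10 and positive on day 30. You could lose a useful source of receptors before mapping even begins.

Move the harvest that determines your order to about day 30 after the final dose. Use 3 × 10^6 pfu per vector, and harvest mice given the same total dose of an irrelevant-antigen vector alongside. If the mice carry tumors, treat early enough for controls to reach that date, and track deaths.

Incubate purified CD8 cells with tumor cells for 48 hours, with unstimulated and unrelated-tumor wells for comparison. Express IFNγ spots as (stimulated − unstimulated) × 10^6 / CD8 cells plated. If a mixture fails to exceed the control, try its members one at a time at 10^7 pfu.

Then buy libraries for the late-positive mixtures and for any antigen that the retest recovers.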